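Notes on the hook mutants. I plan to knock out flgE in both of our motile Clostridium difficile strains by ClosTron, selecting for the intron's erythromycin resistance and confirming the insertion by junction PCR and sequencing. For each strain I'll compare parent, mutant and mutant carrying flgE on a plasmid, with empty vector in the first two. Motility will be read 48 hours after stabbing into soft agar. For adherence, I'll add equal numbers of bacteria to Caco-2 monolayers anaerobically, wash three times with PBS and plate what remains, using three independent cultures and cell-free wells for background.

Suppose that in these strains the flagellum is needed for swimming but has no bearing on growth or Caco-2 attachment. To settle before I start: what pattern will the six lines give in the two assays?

In both strains, the parent will spread through soft agar, the mutant will stay along the stab, and the complemented mutant will spread again, though perhaps less far. All six lines will adhere, with each mutant and complement matching its own parent after background subtraction.

Without the hook there is no working flagellum, but growth and attachment are unaffected. Junction PCR would miss a second intron insertion, but these are uncommon, and one would have to hit a gene affecting these assays to matter. The same accident in both strains is very unlikely, and plasmid flgE would not rescue it. Restored swimming will therefore tie the defect to flgE.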